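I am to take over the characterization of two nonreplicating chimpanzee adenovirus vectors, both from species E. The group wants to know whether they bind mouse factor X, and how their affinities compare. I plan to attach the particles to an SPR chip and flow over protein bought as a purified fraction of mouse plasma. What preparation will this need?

One bottle won't guarantee fairness, because plasma-derived factor X can perturb SPR on some adenovirus types. That thinly documented warning concerns species C and one supplier, so I must test my own materials. I'll try the Xa inhibitor GGACK at 125 µM for 30 minutes on ice, dialyze treated and mock-treated protein separately, and compare repeat injections on fresh surfaces of both vectors. Steady agreement clears the bottle, while steady disagreement leaves the affinity unknown. If neither behaves, I'll examine proteases, aggregates and surfaces. If only treated protein behaves, I'll use it throughout.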